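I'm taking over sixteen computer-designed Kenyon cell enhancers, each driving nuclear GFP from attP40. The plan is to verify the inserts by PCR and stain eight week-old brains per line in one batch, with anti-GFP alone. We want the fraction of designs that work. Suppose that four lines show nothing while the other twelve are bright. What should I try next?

My instinct would be to dissect more flies, but every extra brain would be judged the same way, by a signal that needs both a working switch and a cell to house it. When a test takes its own source for granted, repetition can't distinguish "off" from "gone".

Here the switch is the enhancer and the source is the Kenyon cell population. Dark lines can also lack the normal Kenyon cell marker, possibly because the cells have died or changed identity. I don't know how common that is, but it could apply to all four. I would overcount failed designs and overlook a harmful phenotype. The PCR and the shared site speak only for the DNA, and the twelve bright lines only for their own brains.

So the next experiment is a co-stain, before I call anything inactive. I'll use mouse anti-Dachshund with rabbit anti-GFP on about ten age-matched brains per dark line, beside a bright one, and image right through the cell body clusters. A normal marker pattern without GFP means no detectable activity at one week. If Dachshund is missing throughout the brain, I'll restain. If it labels other neurons but not the Kenyon cell region, I'll report that line as inconclusive and keep it in the denominator, leaving the success rate at twelve of sixteen.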